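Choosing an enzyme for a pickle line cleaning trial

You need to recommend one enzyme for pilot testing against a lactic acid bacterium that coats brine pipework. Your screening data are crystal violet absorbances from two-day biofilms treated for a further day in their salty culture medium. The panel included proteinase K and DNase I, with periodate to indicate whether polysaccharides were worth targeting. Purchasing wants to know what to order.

These absorbances come from two things multiplied together: how much film survives rinsing and how strongly it takes up stain. Your purchase depends on the first, so color alone can mislead.

**Likely difficulty:** Protease and periodate can make established films stain more heavily. They may loosen cells without freeing them, although the evidence for this explanation is slight. Meanwhile, DNA can hold even a two-day film together, and DNase can work in spent brine medium. Do not default to protease or reject DNase on age or salinity.

**What to do:** For each reagent, calculate R = (treated reading − matching cell-free blank)/(complete buffer control − matching cell-free blank). Keep values above one. Repeat any comparison whose control omitted a stock detergent, and verify activity wherever R is near one. Then measure attached cells or confocal biovolume before and after treatment, alongside controls, to separate removal from slowed accumulation and altered staining.

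**Decision:** Advance the enzyme that reduces attached biomass. If that is DNase, retest it on rinsed films at the real cleaning contact time before ordering, because brief exposure may behave differently.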